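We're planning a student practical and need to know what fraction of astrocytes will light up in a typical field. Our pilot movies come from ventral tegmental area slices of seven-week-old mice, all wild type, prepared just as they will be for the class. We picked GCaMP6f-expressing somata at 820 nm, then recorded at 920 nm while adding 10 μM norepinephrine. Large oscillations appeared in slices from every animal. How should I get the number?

A simple count will do. Counts become misleading in this region when IP3R2 knockouts are compared with wild types, because most knockout somata may still cross threshold with a sustained rise only about a third as large. That pattern is tentative and needs checking wherever knockouts are used. Your animals are all wild type, so there is no genotype difference for a count to hide.

Keep every soma you picked at 820 nm. Convert its trace to (F − F0)/F0 using the pre-drug mean. Mark onset when the whole field climbs two standard deviations above baseline, and count the somata that go four standard deviations above their own baselines within the next minute. Divide by the number picked, average within each mouse, and report the mean and range across mice.

A figure close to 100% would be plausible. Labs get conflicting results with norepinephrine here, for reasons still unknown, but your pilot already shows that your preparation responds. Use your own fraction, and check a fresh slice before class.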